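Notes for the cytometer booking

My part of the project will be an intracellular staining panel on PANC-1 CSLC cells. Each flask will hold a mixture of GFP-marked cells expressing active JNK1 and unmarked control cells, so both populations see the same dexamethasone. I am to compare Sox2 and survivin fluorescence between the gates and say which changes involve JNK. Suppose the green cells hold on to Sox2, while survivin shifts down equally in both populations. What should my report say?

A hasty report would call survivin independent of JNK, when all I would have shown is that active JNK1 doesn't protect it. Sharing a flask controls drug exposure, but neither population has had its JNK2 activity replaced. In these cells survivin relies mainly on JNK2, and Sox2 and E-cadherin mainly on JNK1. Counting more events won't get around that.

So my priority is three additional cultures, given JNK1 siRNA, JNK2 siRNA or nontargeting siRNA. I'll stain part of each and compare median fluorescence with the control. The rest goes onto a blot for Sox2, E-cadherin, survivin and both JNKs, so I can see that each knockdown hit its own target. A double knockdown stays in reserve in case survivin follows neither.

I also need the regulators above both isoforms. That means two siRNAs against the glucocorticoid receptor and two against MKP-1, each with and without steroid. I'll transfect on day 0, add 1 μM dexamethasone 24 hours later, transfect again on day 4 and harvest on day 7, after 6 days of treatment. Losing either regulator blunts the survivin drop in these cells, so I'm looking for a smaller leftward shift.

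Other flasks will get no steroid, just 20 μM SP600125 or 7.5 μM AS602801 for 6 days. Either JNK inhibitor lowers survivin here, and running both guards against being fooled by one compound's off-target effects.

How far can I take the wording? Needing JNK2 doesn't prove that dexamethasone works through it. MKP-1 acts on ERK and p38 as well, and one of those could carry the drug's effect while JNK2 sets the baseline.

I expect the survivin histogram to move mainly with JNK2 knockdown. On that result, I'll report that JNK1 rescues Sox2 and that survivin remains a candidate JNK target of the steroid, then book a second session to try GFP-marked active JNK2 under dexamethasone.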